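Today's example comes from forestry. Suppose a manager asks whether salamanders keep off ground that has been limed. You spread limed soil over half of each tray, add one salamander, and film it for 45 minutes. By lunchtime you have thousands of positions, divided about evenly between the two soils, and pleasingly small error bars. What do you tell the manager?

Record a whole day and night before you answer, using infrared for the dark hours. An animal that has barely moved may not have chosen its resting place, so strong avoidance could still follow. Your error bars cover those 45 minutes alone, which leaves the question open.

Even hourly pictures across 24 hours serve you better than thousands from one morning. For each salamander, divide limed-side sightings by sightings on either side, and test those fractions against one half. This advice rests on one toad species, so plot your running average and continue if it keeps shifting.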